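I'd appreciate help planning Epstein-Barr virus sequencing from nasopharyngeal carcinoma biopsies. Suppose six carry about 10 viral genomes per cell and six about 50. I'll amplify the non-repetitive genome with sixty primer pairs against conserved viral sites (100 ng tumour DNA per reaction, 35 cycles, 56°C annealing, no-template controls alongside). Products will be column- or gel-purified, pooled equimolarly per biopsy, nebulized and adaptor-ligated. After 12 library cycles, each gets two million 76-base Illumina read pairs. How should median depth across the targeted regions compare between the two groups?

The tempting prediction is that five times as many viral genomes should give five times the depth, so it helps to follow the molecules. At roughly 6.6 pg per diploid cell, 100 ng represents about 15,000 cells, giving roughly 150,000 or 750,000 viral templates per reaction. Both are ample. The difference is worth only two to three PCR cycles, and 35 cycles should bring both near plateau. Equimolar pooling and a fixed read allocation then remove any remaining difference in yield.

If the sequencing disappointed despite clean no-template controls, the likeliest hidden step would be amplification of human DNA. Water blanks cannot reveal this, and column purification would retain the products, which would be counted as viral during pooling. To halve depth in the lower-load group, however, such products would have to make up about half of its library. That is unlikely across sixty reactions when each viral target already outnumbers a single-copy human locus about fivefold and has matching primers. An occasional reaction with extra bands can be gel-purified.

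Blanks would also miss amplicon dropout from primer-site variation or fragmented biopsy DNA. Conserved sites make widespread mismatch unlikely, and badly degraded DNA would show itself as missing products before pooling. Losing a few amplicons would leave local gaps while barely moving the median, with no particular reason to favour either group.

Median depth should therefore be about the same in the two groups. Two million pairs of 76-base reads provide about 300 million bases, which over roughly 140 kb gives a ceiling near 2,000-fold. Allowing for filtering, overlaps and uneven coverage, a rough expectation is 1,000- to 2,000-fold in both. Differences between biopsies will mainly reflect pooling and library quality, so depth should not be read as a measure of viral load.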